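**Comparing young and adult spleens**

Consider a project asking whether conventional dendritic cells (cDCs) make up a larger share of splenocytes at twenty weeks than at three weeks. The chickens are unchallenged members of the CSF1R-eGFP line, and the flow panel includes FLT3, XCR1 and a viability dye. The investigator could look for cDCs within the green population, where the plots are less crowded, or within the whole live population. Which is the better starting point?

The whole live population is the correct parent gate. At both ages, some splenic cDCs show little or no reporter fluorescence. A green gate can remove about a fifth of them at three weeks, and the same proportion cannot be assumed at twenty. An apparent age effect could therefore reflect a difference in how many cells were missed.

Low fluorescence should not be read as absence of the receptor. At least in the older birds, reporter-negative cDCs carry as much surface CSF1R as reporter-positive ones. The reason for their dimness is unknown.

To make the comparison, acquire without an eGFP threshold and display FLT3 against XCR1 for all live singlets. Draw a gate around the FLT3-high XCR1-positive cluster, checking it against fluorescence-minus-one controls and excluding the weak FLT3 staining shown by some macrophage-like cells. Divide the events in this cluster by the number of live singlets. Afterwards, record the eGFP-positive and eGFP-negative fractions in each bird, with no fixed correction. Base the age comparison on the frequency of the complete cluster.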